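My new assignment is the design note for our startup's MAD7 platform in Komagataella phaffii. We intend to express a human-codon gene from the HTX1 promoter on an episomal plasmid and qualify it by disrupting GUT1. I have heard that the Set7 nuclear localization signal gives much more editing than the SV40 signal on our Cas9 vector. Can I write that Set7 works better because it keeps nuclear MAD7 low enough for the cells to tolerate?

No, that sentence would turn a candidate explanation into a fact. What I can assert is the effect. In this configuration SV40 averages a few percent GUT1 disruption, and Set7 averages over half. A gentler nuclear dose could account for that, but so could SV40 being hidden on MAD7 or hampering the enzyme, which would leave too little active nuclease in the nucleus. Our disruption counts would look the same under either account.

The build instructions can be firm. First, I take SV40 out and put one Set7 signal on the C terminus, since carrying the old tag over sacrifices most of the editing. Second, I specify the exact human-codon sequence. Such genes differ by as much as fourfold or so, and one optimized for the host can yield few colonies and no disruption with Set7. Any recoding means qualifying the plasmid again.

For guides, I will specify two or more per gene, as some do nothing. They will have 21-nucleotide spacers in the first quarter of the gene, next to TTTN motifs. CTTN is nearly useless at GUT1.

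To qualify the plasmid, I electroporate 100 ng of it, uncut, with a validated GUT1 guide. I grow about 40 transformants in rich medium, stamp them on buffered minimal agar with 1% glycerol, and record the share growing poorly after 48 hours at 28 °C. Scarce colonies or weak editing call for a Cas9 control and a second coding sequence with each signal. Finished strains get sequenced, because roughly one MAD7-edited gene in three carries in-frame changes.

We will keep Set7 for later targets as an inexpensive extrapolation, allowing for lower rates, and prefer Cas9 wherever licensing and sites permit.

My note will read: "We use one C-terminal Set7 signal, which raises GUT1 disruption by human-codon MAD7 roughly tenfold or more on average over SV40."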